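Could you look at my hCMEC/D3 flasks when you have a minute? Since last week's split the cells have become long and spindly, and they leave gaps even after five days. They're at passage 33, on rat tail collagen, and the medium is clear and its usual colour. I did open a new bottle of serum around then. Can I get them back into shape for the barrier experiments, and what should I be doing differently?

My best bet is that the cells have drifted with age, possibly helped along by the new serum. hCMEC/D3 are generally used only up to about passage 35, and although they are naturally somewhat elongated, they should close up within three or four days. I'd thaw an earlier vial today, since these may give a poor barrier even if their appearance improves.

These are the causes I'd consider, in order:

1. Late passage is the likeliest, and it won't reverse. Restart from your earliest stock, ideally passage 28 or below, and bank several vials straight away.

2. The serum fits the timing, especially if the lot number changed. Go back to the old lot or borrow a proven one, and check that any heat inactivation was the same.

3. The supplements may have faded, as bFGF loses activity quickly when warm. Make fresh medium, check the bFGF and hydrocortisone against your recipe, warm only what you need and feed every two to three days.

4. Poor coating or a harsh, sparse split can leave gaps. Coat with 150 µg/mL collagen for an hour at 37°C, rinse with PBS, trypsinise briefly and seed about 25,000 cells/cm².

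To tell these apart, seed the current cells and the recovered thaw on fresh collagen, each in fresh medium with either the new or a proven serum, and compare after four or five days. If only the younger cells close up, it's passage. If both struggle only in the new serum, change lots. If everything recovers, it was the medium, coating or split. Run a mycoplasma test meanwhile, because clear medium doesn't exclude it, and discard positive cultures. If nothing grows well, get fresh stock.

For the barrier work, seed coated inserts at about 50,000 cells/cm² and allow six or seven days. Check Lucifer yellow permeability and VE-cadherin staining first, since TEER is low even in healthy monolayers of this line.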